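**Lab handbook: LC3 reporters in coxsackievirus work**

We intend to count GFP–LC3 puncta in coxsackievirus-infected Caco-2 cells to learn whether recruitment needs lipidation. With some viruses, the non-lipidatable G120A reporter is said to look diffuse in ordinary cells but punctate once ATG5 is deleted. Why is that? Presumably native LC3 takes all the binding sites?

That pattern occurs in HeLa cells with poliovirus, dengue and Zika. Competition is one possibility, and another is that deleting ATG5 creates collection sites. Our system is untested.

1. Blot saponin-extracted infected and mock cells for LC3 and a membrane loading control, because increased LC3-I retention would make diffuse G120A untrustworthy.
2. If only LC3-II rises, write "consistent with dependence", since blots cannot establish necessity.
3. If LC3-I rises, or you want to claim a requirement, compare both reporters in ATG5 knockout and parental cells to expose any hidden recruitment.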